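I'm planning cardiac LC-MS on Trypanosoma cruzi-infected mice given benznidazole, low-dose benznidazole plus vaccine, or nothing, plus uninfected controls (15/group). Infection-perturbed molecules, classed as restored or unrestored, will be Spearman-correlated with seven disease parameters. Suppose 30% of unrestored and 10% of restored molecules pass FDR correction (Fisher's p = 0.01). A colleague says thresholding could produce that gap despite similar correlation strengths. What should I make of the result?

A cutoff can magnify a modest difference, but a common cutoff will not systematically separate two classes with the same distribution of correlations. Moving from 10% to 30% passing takes a shift of roughly three quarters of a standard deviation, or about 0.1 to 0.2 in correlation at your sample sizes. For nearly identical strengths to do that, the coefficients would have to bunch tightly around the threshold, which is unlikely across diverse metabolites. Your colleague's point would gain force if you corrected each class separately or one had many more missing values, because they would then face different thresholds. One joint correction on the same mice avoids that.

The classes also differ by definition in their group pattern. Unrestored molecules stay abnormal in treated mice, so if you pool groups, they will tend to correlate with any disease parameter that also stays abnormal. Using the same animals does not cancel this, and it could supply a shift of the size needed. The association would still be real, but it might reflect shared persistence after treatment without tracking severity from mouse to mouse.

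Finally, Fisher's test treats molecules as independent, whereas adducts and related lipids move together. Halving the effective number would take p = 0.01 to roughly 0.07, weakening your certainty without systematically creating the gap.

I would read the result as unrestored molecules being moderately more associated with your disease measures, with thresholding alone an unlikely explanation. Show your colleague the full distributions of absolute correlation, which I expect to be shifted, and collapse redundant features before testing. Then check that the shift persists within groups or after adjusting for group before saying that these molecules track individual disease severity.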